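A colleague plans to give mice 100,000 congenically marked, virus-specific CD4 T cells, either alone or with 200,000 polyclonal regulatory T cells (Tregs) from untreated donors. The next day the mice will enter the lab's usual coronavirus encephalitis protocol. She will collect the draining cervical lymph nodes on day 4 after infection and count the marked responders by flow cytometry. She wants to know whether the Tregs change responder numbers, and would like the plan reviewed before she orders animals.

The part of this plan that deserves a second look is the single harvest. In this infection, Tregs that recognize the same epitope as the responders push node counts up on day 3, down on day 4 and up again on day 5, while spleen and brain counts stay lower. With those cells, the choice of day can decide the apparent result, so several days and tissues are needed.

Her Tregs, however, are polyclonal and will be given at two per responder. At that ratio they leave responder numbers unchanged in this model, and one node harvest gives the same answer as counting over several days. Extra cohorts would use more mice to reach the same conclusion.

She should proceed as follows.

1. Assign recipients to the two groups at random, and give both the same responder preparation so that starting numbers match.
2. Use Treg donors whose congenic marker differs from that of the responders. Otherwise, transferred Tregs could inflate the count in one group.
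3. On day 4, take the same draining nodes from every mouse, and record what fraction of each suspension is stained.
4. Add counting beads and gate on live, single CD4 cells bearing the responder marker, leaving out the transferred Tregs.
5. Divide responder events by bead events, multiply by the number of beads added, and divide by the fraction stained. This gives the number of responders in that mouse's nodes.
6. Compare the groups with each mouse as one observation, and report the ratio of their counts with a confidence interval. She should expect a ratio near one.

The design suits the cells she is using. She should order mice for the two groups and keep her day 4 harvest.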